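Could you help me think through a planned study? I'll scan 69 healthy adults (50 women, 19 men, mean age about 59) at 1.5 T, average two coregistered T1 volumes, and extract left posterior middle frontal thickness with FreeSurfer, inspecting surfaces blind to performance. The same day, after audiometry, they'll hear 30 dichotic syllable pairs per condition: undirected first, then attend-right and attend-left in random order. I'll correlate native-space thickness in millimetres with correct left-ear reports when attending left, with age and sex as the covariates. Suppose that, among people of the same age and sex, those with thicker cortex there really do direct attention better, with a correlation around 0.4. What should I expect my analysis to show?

Let's follow one participant through the day. She lies in the scanner for two T1 acquisitions, perhaps shifting a little between them. Coregistration, averaging and surface inspection handle most of that. She then waits, has audiometry and puts on headphones. Hydration and time of day barely move her apparent thickness compared with the differences between people, so we can treat the cortex we scanned as the one now listening.

Could her head size distort our correlation? To do so, it would need a substantial relationship with thickness after we account for age and sex. Bigger heads mainly have more cortical area and volume, while thickness changes little. Even if head size correlated 0.2 with both thickness and performance, adjusting for it would only move 0.40 to about 0.38. We can keep native millimetres without an intracranial volume covariate.

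Now she hears the syllables. The undirected block comes first, so she carries no instructed bias into it. When told to attend left, she must override the usual right-ear advantage, which is the control we want to measure. Each block lasts only minutes, so fatigue should be slight, and random ordering spreads any carryover. A weaker left ear could cost her some reports, but audiometry lets us spot a large asymmetry. With only 30 trials, her score also wobbles by two or three answers by chance. If score and thickness each have a reliability of roughly 0.8, an underlying 0.4 becomes about 0.32, weakened but still detectable.

So we should expect a positive partial correlation, roughly 0.3 to 0.4, with thicker cortex accompanying more correct left-ear reports. It will probably be significant, with approximately 70 to 90 percent power at a two-sided 0.05 threshold. An observed 0.4 would carry a 95 percent interval of about 0.18 to 0.58.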